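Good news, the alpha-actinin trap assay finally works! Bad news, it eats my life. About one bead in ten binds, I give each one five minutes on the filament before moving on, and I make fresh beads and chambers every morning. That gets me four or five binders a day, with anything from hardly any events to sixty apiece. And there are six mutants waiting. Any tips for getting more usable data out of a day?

Your biggest saving is to give up on duds sooner. At one binder in ten, you spend about 45 minutes on empty beads for each good one. I'd change things in this order:

1. Set a cutoff from your existing traces. Find how long productive beads took to show their first event, and stop at the time that catches about 90%. If that's a minute, your waiting drops fivefold. Recheck for each mutant so you don't discard slower binders.
2. Require a second event before counting a binder or using its lifetimes, allowing about three minutes if good beads bind twice a minute. Tally one-off beads separately, since they may carry adsorbed protein that pulls off under load, even with covalent coupling. To check, incubate your protein with blocked beads lacking the coupling ligand, then wash and assay as usual. They should almost never bind twice.
3. If you're still short of binders, raise the coating concentration about twofold, aiming for at most one binder in five. Poisson loading predicts that nearly 90% of binders carry one active molecule, but multiples can be commoner, so go back if lifetimes shift or multistep releases climb. Take lifetimes only from beads that always release in one step.
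4. Get more from each binder. Sparse but repeated events often reflect poor geometry, so standardise bead height and filament position, then try a small adjustment or another filament before leaving. Stay with good beads, but move on after 50 to 100 events, because independent molecules then matter more.
5. Batch the preparation. Make dry chambers and blocked beads weekly, keep phalloidin-stabilised actin in the fridge, and freeze single-use protein aliquots. Test yesterday's coated beads, kept on ice, against fresh ones. If binding fraction and lifetimes match, you get alternate mornings back.
6. Keep chambers productive. If events fade with time and you use glucose oxidase, acidification is a likely culprit. Seal the chamber and buffer more strongly, or switch to pyranose oxidase.

Before trapping all six mutants, run actin cosedimentation to choose the order, remembering that similar affinities can hide different force responses. Bootstrap your wild-type data by bead to see how many molecules you need, and intersperse wild-type days as you go.

If it's still too slow, try alpha-actinin on surface pedestals with an actin dumbbell, if you aren't already using that geometry. It takes two traps and some setup, but one good dumbbell can survey many molecules.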